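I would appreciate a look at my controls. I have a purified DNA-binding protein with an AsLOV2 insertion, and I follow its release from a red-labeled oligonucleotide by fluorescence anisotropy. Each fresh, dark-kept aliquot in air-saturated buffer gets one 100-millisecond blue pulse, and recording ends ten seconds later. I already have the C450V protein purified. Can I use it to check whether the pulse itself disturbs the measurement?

Yes, go ahead with C450V. The concern with this mutant arises when cells are illuminated for hours while a reporter builds up. Signaling that survives loss of the cysteine can then produce a large expression change, and I would recommend Q513L first. Your aliquots receive a single tenth-of-a-second pulse, and you read binding directly, so you have neither prolonged exposure nor an accumulating output.

Run the parent and C450V at matching protein and DNA concentrations, and include labeled DNA alone. Record a baseline, deliver the identical pulse, and calculate each change as anisotropy after the pulse minus anisotropy before it. Repeat without the pulse to measure drift. Confirm that C450V binds the DNA beforehand, since an unbound probe could not reveal release.

A parent response with flat control traces supports release driven by the photocycle. Reports on how completely cysteine mutants are silenced vary between labs, so inspect your own C450V trace rather than presuming it is flat. Nothing in this design calls for purifying another mutant first.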